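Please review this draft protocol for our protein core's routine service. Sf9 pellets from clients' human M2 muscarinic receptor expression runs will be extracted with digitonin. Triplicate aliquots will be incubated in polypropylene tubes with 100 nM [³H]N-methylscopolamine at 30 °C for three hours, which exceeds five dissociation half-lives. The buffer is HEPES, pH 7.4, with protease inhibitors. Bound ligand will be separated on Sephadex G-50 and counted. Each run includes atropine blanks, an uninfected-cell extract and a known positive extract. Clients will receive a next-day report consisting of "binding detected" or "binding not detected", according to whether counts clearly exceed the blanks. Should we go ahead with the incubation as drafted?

Your report is a yes or no, so the incubation only has to leave enough labelled receptor to stand clear of the blanks. N-methylscopolamine binds solubilized M2 with roughly nanomolar affinity, so 100 nM should be close to saturating even if digitonin weakens binding somewhat. Equilibration is at least as fast as dissociation, which makes five half-lives ample.

Three hours at 30 °C also gives the receptor time to unfold or be degraded. However, digitonin preserves muscarinic binding well, the antagonist stabilizes the receptor once bound, and you have protease inhibitors present. Partial loss would bias a receptor count, but would change your call only for a marginal sample. Wholesale loss would show up in the positive extract.

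The additives could have effects of their own. Some protease inhibitors can modify proteins or compete weakly at amine-binding sites, but the ligand is in large excess over its dissociation constant, and the positive extract sees the same buffer. The radioligand probably brings ethanol with it, although a typical stock of around 12 µM would contribute under 1%, which is unlikely to abolish binding.

On the false-positive side, digitonin micelles could carry ligand through G-50 alongside the receptor, and 100 nM supplies plenty of free counts. A permanently charged, hydrophilic ligand should partition poorly into micelles, though, and any carryover would appear equally in the atropine blanks. The same chemistry makes serious loss to polypropylene unlikely. Any atropine-sensitive binding native to Sf9 cells would be revealed by the uninfected extract.

I see little risk that these conditions would give a client the wrong call on a usefully expressing pellet. Go ahead with the incubation as drafted.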